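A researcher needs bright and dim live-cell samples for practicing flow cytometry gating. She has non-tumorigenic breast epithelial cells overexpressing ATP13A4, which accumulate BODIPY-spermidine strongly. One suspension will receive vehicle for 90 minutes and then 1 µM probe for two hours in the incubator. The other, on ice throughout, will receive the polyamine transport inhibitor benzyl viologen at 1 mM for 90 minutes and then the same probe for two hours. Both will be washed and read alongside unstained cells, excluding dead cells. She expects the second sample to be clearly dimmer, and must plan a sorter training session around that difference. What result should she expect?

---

The bright sample has warm cells, abundant ATP13A4 and two hours to concentrate the probe, so the question is whether anything could make the second sample catch up. Benzyl viologen might block uptake incompletely in an overexpressing line, and as a redox cycler it could stress cells into changing their transport. That would matter more at 37 °C. These cells stay on ice throughout, where endocytosis and ATP-driven pumping nearly stop, as does any compensatory response. The contrast therefore hardly depends on the inhibitor working.

Could the cold cells pick up signal another way? The cationic probe can stick to their surfaces, but at 1 µM and after washing, that should be small beside active accumulation. Cells damaged by the treatment might stain brightly, but she is already excluding dead ones.

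The warm cells could instead limit their own signal. A dense suspension might deplete the probe, yet it would do so by loading it into the cells. They could also release some while waiting to be read, but polyamines tend to be retained inside, so I wouldn't expect that to close the gap during an ordinary session. Variable expression may broaden the bright peak, which is useful for gating practice anyway.

I'm confident she should see a clearly dimmer second sample, probably somewhat above the unstained cells and well below the vehicle sample. She can plan the sorter training around that difference as proposed.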